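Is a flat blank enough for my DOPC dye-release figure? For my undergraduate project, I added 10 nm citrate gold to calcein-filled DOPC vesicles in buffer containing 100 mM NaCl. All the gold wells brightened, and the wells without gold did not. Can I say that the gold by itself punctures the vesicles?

No, because a salt-only blank cannot reveal an effect that needs both salt and gold. These particles make DOPC leak in saline, but bind and bend it with negligible leakage in low salt.

Repeat with sucrose replacing NaCl, alongside fresh saline wells. Match both media to the vesicles' measured internal osmolarity, and keep buffer, pH, vesicle batch and particle-to-lipid ratio identical. Compare each with its own gold-free blank. If only saline gives release, report salt-dependent leakage. If both do, added salt is not required. Until then, limit your claim to your buffer.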